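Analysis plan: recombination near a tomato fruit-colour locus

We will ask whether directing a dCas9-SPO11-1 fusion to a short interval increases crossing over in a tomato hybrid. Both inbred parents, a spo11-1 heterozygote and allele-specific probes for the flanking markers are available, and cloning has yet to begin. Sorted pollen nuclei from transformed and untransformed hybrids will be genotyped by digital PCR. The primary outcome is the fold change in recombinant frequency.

**Construct eligibility.** We will clone SPO11-1 with its introns and require it to restore fertility in homozygous mutants, relative to dCas9 alone. An in-frame cDNA fusion can fail this test in rice, although tomato may behave differently. Anther blots must show intact fusion, since released SPO11-1 could also give rescue.

**Samples.** Every run will contain the transformed hybrid, the untransformed hybrid and a blend of pollen from both parents. The blend has no true recombinants, so it measures false calls, which may rival the real signal. Probes with poor allele separation will be replaced.

**Estimation.** Let T, C and B be the respective numbers of recombinants per genotyped nucleus. The primary estimate will be (T − B)/(C − B). We will also show T/C, which background compresses toward one. Intervals will incorporate sampling error from all three counts. If C − B is indistinguishable from zero, the fold change will be declared unresolved.

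**Confirmation.** Reports of stimulation are inconsistent, so we will retest heterozygous progeny, including siblings carrying the fusion without guides.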